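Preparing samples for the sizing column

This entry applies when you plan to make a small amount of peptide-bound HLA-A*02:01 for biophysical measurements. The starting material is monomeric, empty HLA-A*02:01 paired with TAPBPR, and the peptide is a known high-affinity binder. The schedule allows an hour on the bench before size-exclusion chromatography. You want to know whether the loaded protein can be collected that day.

A hasty verdict would reject this schedule by borrowing the rule for mouse H-2Dd tetramers. Those keep TAPBPR after an hour's loading despite exhaustive washing, on evidence from one peptide, and need overnight incubation.

1. Add the high-affinity peptide to the HLA-A*02:01 monomers, because its binding releases the chaperone.
2. Incubate for one hour at room temperature, because these monomers let go of TAPBPR within that time.
3. Run the column as usual and collect the loaded protein the same day, since an overnight wait is unnecessary.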